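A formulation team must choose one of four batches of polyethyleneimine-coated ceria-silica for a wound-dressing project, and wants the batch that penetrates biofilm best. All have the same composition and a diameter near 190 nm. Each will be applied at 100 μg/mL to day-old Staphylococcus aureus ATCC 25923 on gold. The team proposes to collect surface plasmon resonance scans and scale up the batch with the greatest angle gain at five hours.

**Why could this rule discard a good batch?**

The angle falls for about eight hours even with cationic particles that later lift it about 2° above baseline. A negative shift at five hours does not show failed penetration.

**What should the team extract from the early scans?**

They should fit the minimum reflectivity R, preserving dip depth. After injecting at the growth plateau, they calculate ΔR = R(t) − R(injection) and subtract the change in an undosed channel. A lasting increase signals strong interaction.

**What is needed before that signal can choose the batch?**

It must be tied to particle location, because the increase probably reflects particles at the base but might reflect restructuring. The team should run cationic, anionic and particle-free channels together, using particles of calibrated brightness, and image them hydrated at 3–4 hours. Provided ΔR tracks the amount at the base, its size and speed are the first ranking measures to try, with the angle at 24–48 hours as support. Scale-up should wait for that calibration.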